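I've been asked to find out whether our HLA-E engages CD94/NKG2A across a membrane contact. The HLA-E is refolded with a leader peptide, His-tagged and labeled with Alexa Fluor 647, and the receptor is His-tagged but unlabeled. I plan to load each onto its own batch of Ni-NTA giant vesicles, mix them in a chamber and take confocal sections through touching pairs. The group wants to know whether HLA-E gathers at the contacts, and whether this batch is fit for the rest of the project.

A bright contact won't settle this. Class I peptide-MHC prepared this way makes Ni-NTA vesicles adhere and collects between them with no receptor present, perhaps through weak interactions that cooperate once the protein is crowded and aligned on a membrane. HLA-E is class I, so it could well do the same. My chamber will contain plenty of HLA-E vesicles touching each other, and I could end up crediting those contacts to CD94/NKG2A.

So the first sample is HLA-E alone, at exactly the loading I intend to use, with a lipid dye in the membrane. Beside it I'll run labeled CD58 alone as the negative control, and CD2 vesicles mixed with CD58 vesicles as the positive. A clean CD58 sample can't clear HLA-E, since some proteins anchored this way bind themselves and others don't.

For each touching pair, I'll subtract background and calculate this ratio in both the protein and lipid channels:

R = contact intensity / (free-membrane intensity of vesicle 1 + free-membrane intensity of vesicle 2).

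Two membranes that simply overlap give 1. If HLA-E exceeds both CD58 alone and the lipid dye, it is binding itself.

I also need to recognize the partners in the mixture. The receptor has no label, so its vesicles will get a lipid dye of a different color. I'll make receptor-free vesicles with that same dye and lipid composition, and mix them with HLA-E vesicles in a separate chamber.

If HLA-E alone shows no self-binding, I can go ahead with the planned assay. If it self-binds, I'll leave out every contact between two HLA-E vesicles and score only those with a marked partner, comparing receptor-bearing partners with receptor-free ones. I'll report engagement and keep the batch if HLA-E enrichment against CD94/NKG2A vesicles clearly exceeds that against the empty ones.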